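One day on inhibitor-free medium can decide whether a dissected Arabidopsis embryo lives. According to my reading, immediate exposure to the auxin synthesis blocker yucasin can kill every explant, for reasons unknown. No new embryos form, and the need for auxin is overstated. My takeaway is that tissue disabled by a treatment fails to grow whatever the targeted process does.

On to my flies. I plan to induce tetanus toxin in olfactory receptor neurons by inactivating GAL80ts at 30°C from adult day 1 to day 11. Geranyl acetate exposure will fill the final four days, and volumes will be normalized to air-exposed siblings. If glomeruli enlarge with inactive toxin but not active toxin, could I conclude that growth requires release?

This is also an early, harsh exposure with failure to grow as its evidence, and injury alone could supply that. My young axons are the fresh explants, and my inactive toxin is like a solvent control, healthy but uninformative about harm. I could end up claiming a requirement that isn't there.

Active toxin can damage these axons, particularly when flies are young and expression is high. So I need both a delay and a smaller dose: about eight adult days at 17°C, then four at 27.5°C with odor. I'll interpret absent growth only if blind scoring shows intact axons and projection neuron imaging confirms silencing.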